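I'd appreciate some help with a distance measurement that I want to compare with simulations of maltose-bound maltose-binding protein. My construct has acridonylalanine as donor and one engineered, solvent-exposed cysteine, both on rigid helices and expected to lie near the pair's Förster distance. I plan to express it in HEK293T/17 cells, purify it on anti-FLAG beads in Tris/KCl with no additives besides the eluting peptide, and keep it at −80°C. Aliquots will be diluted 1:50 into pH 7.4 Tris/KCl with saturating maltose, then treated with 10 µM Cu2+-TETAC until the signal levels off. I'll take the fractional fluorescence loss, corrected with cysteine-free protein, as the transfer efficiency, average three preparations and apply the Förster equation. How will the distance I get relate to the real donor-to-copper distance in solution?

Suppose we get a clean plateau, a quiet cysteine-free control and three matching preparations, yet the distance is wrong. What could they all have missed? The obvious candidate is protein carrying a donor but no acceptor. A plateau only tells us that the reactive cysteines have finished reacting, so any oxidised ones would leave bright protein and lengthen our apparent distance.

Let's size that with a true efficiency of 0.50. At 90% labelling we measure 0.45, and the distance is about 3% too long. At 80% it is 7% too long, or roughly 1 Å for a Förster distance near 15 Å. We would need to lose about half the cysteines to be 3 Å out. Is that likely? Assuming the usual cytosolic construct, the protein is made in a reducing compartment, has no native cysteines to pair with, and is purified at low concentration and frozen. Some oxidation is possible, but that much is unlikely. Leaving out reductant also protects the disulfide that attaches TETAC.

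Our controls also cannot see motion. The helices are rigid, but the donor side chain and copper linker move, so we average efficiency over a range of distances. This pulls the apparent distance towards the Förster distance, compressing long and short separations. Here we are already near that point, where the curve is approximately linear and the effects largely cancel. The copper's weakly polarised absorption also limits orientation error.

We should therefore get a good estimate of the real mean donor-to-copper distance, within roughly 1 to 2 Å given an appropriate Förster distance, with any incomplete labelling nudging it slightly long. For the comparison, we should model both probes in the simulations and average the predicted efficiency over frames before converting to distance, because backbone separations are a different quantity.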